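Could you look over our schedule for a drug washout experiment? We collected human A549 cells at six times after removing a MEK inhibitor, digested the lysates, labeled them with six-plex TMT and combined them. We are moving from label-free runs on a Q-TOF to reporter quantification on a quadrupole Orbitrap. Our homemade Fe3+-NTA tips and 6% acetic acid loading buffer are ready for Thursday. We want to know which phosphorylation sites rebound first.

Your time courses will come only from peptides that the tip retains. Once tagged with TMT, phosphopeptides can run through Fe3+-NTA, and TiO2 too, in buffers that suit untagged ones, whichever spectrometer follows. All six time points disappear together, so ratios look normal.

On Thursday, equilibrate and load the desalted pool in aqueous 0.5% acetic acid, near pH 3. Evidence for that exact concentration is limited, so first try both buffers on labeled aliquots. Desalt and re-enrich their flow-throughs and washes at 0.5%. Each peptide's first-eluate area divided by its total across both eluates gives an optimistic recovery estimate.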